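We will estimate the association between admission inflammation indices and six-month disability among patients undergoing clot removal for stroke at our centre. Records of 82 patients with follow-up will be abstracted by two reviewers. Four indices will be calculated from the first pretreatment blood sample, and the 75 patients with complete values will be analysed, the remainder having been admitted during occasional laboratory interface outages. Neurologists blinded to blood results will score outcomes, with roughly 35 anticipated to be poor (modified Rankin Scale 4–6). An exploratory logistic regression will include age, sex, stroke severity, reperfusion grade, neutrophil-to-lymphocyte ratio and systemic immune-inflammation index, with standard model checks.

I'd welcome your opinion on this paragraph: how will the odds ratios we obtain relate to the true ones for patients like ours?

Excluding seven of 82 patients could distort the odds ratios if missingness depended jointly on inflammation and outcome. Laboratory interface outages are plausibly unrelated to either, so the remaining 75 should behave as a random subset. The cost is an increase in standard errors of roughly 5%, with no expected shift in the associations.

Model size matters somewhat more. With 35 poor outcomes and at least six coefficients, ordinary logistic regression tends to exaggerate log odds ratios, here by roughly 10–15%. A true odds ratio of 2.0 might therefore typically appear as about 2.2. That is small beside sampling error, since a 95% interval per standard deviation could extend about twofold in either direction.

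The two indices also overlap, because the systemic immune-inflammation index is the neutrophil-to-lymphocyte ratio multiplied by platelet count. A correlation of 0.6–0.9 would enlarge their standard errors about 1.25–2.3 times, without itself introducing systematic bias, and standard checks would reveal it. It does affect interpretation: with the ratio held fixed, the index largely reflects platelets.

The odds ratios should therefore be reasonable but imprecise estimates of the true adjusted associations among similar patients with follow-up, on average slightly too far from one and not materially biased by the seven exclusions. The paragraph stands as an exploratory plan. Any single estimate could fall well above or below the truth, especially for the two indices, so a nonsignificant result would not establish that there is no association.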